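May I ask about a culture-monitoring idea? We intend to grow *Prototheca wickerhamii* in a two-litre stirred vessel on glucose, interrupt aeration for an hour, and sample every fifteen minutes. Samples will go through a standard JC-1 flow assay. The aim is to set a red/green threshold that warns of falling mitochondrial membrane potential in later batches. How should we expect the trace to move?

An alarm commits you in advance to which way a reading moves when things go wrong. If that expectation comes from a different system and the sensor is indirect, it may not hold. The failure is then hard to notice, because a silent alarm looks exactly like good news.

You would presumably trigger on a falling ratio. Should your cells lose potential while the ratio holds or climbs, struggling batches would pass, and might even look like your best.

I can't promise a downward trace. In *P. wickerhamii*, deliberate uncoupling with CCCP can produce a higher JC-1 ratio, the change ordinarily taken for hyperpolarization. This is unexplained and not widely tested, and it doesn't tell us what interrupted aeration will do. Nor does it justify triggering on a rise, as the ratio may be reporting something other than potential.

Before setting any threshold, take well-aerated cells and stain vehicle and several CCCP doses exactly as you will stain the time course. Subtract unstained backgrounds and normalize to vehicle. If CCCP gives values clearly under 1, verify your trace with a second potential-sensitive probe that also responds properly to uncoupler. If it gives values around or above 1, record shifts only as possible mitochondrial disturbance of undetermined direction, and base the alarm on dissolved oxygen.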